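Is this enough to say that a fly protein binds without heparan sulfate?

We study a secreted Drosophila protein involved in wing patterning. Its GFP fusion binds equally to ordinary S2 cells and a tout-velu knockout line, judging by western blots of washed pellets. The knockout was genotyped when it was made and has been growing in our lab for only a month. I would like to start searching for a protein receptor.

Best answer: A month of growth separates your blot from any validation of that line. Cells making heparan sulfate (HS) can overrun a deficient culture within weeks. Evidence for this is sparse and comes from hamster cells, but you can check yours in an afternoon.

A blot cannot reveal it. When a fraction f of the pellet binds like wild type, the difference between lanes is multiplied by (1 − f) and may vanish into noise.

Repeat the binding and, that day, stain both lines with anti-HS antibody 10E4 for flow cytometry. Gate on live cells and compare the histograms with secondary-only controls.

If the knockout contains positive cells, clone at 0.5–1 cell per well, using conditioned medium to help S2 cells survive. Stain about twenty visually confirmed single colonies, and bank one negative and one positive. Compare their binding on ice by flow, subtracting each unstained median and restaining for HS in parallel.

If instead the knockout is entirely negative and the parent positive, equal binding above a GFP-only control supports HS independence.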